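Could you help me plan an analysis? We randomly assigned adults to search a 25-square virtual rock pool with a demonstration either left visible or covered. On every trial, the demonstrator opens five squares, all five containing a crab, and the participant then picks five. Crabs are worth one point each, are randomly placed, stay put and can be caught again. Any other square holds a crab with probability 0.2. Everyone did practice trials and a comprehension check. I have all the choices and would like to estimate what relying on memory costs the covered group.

Compare the group means in the ordinary way, and read the difference as the cost of working from memory in this task.

That reading becomes risky when demonstrations contain failures. Covering them can lead a minority of adults to repeat every choice, bad ones included, even with practice and a sound grasp of the rules. Averages then make copying look like forgetting, and each person's strategy must be classified first. Your demonstrator, however, finds a crab with every pick. There are no failures to repeat, so someone trying to imitate and someone trying to score want the same five squares. A switch to exact copying cannot lower anyone's catch.

1. For each trial, count the demonstrated crabs that the participant did not select. Call this M.

2. Convert it to expected points lost. Each omission trades a certain crab for a square that pays with probability 0.2, so the loss is (1−0.2)M, or 0.8M. This removes the noise from lucky guesses.

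3. Average the loss across trials for each participant. People were the units you randomised, so each should contribute one value.

4. Plot those values by condition and make your usual checks for recording faults and incomplete sessions. Apply the same planned exclusions to both groups.

5. Subtract the visible group's mean loss from the covered group's. Give a 95% Welch confidence interval, or bootstrap over participants if many values pile up at zero. The visible group supplies the baseline for slips and exploratory picks.

6. Report the difference in points per trial, alongside mean omissions and actual catches for each group.

You have no need to separate out exact copiers, since they are simply playing perfectly. State that the estimate applies to remembering five rewarded locations under your timing, and go ahead with the write-up.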